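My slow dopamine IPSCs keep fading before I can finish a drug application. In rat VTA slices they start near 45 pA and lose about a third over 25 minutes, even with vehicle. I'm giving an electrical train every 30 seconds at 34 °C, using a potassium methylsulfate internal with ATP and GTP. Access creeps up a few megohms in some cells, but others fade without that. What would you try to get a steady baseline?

I'd first lengthen the interval to 60 or 90 seconds, because dopamine release recovers slowly and trains every 30 seconds can wear it down. Try five pulses at 40 Hz, at an intensity giving about half to two thirds of the maximum response.

If it still fades, consider these in order:

1. Release may still be declining. Pause for five minutes, and if the response recovers, use fewer pulses or a two-minute interval. Check for electrode drift, and keep the current low to avoid local damage.
2. Dialysis may be weakening GIRK signalling. Use a fresh aliquot kept on ice, with about 2 to 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine. Slightly smaller tips also slow washout.
3. D2 receptors may be desensitizing, which is partly calcium dependent. If you use low EGTA, try 10 mM BAPTA, reducing the methylsulfate to preserve osmolarity.
4. The slice may be deteriorating at 34 °C. Keep well-gassed ACSF flowing at 2 to 3 mL/min, and try 32 °C.

The quickest way to separate these is to record two responses, stop stimulating for 20 minutes, then test again. A preserved response implicates repeated stimulation. If it fades anyway, patch a neighbour without moving the stimulating electrode. A full-sized response there suggests dialysis of the first cell. Brief dopamine iontophoresis is more decisive, since a steady dopamine current alongside a shrinking IPSC places the problem on the release side.

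Access isn't your main cause, but exclude cells that change by more than about 20%. If washout persists, use amphotericin perforated patch.

For the drug experiments, allow about ten minutes after break-in, then require five to ten minutes of stable responses. A small residual decline is workable if you interleave vehicle recordings and compare matched times.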